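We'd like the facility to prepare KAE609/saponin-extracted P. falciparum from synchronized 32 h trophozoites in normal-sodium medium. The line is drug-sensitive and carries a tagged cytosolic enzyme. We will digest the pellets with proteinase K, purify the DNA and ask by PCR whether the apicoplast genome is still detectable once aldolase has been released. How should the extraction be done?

Our routine treatment is benchmarked on one readily released marker, and such settings can leave less responsive molecules unmoved. In localization work, that makes leftover cytosolic protein look organellar. Some of your tagged enzyme may well stay behind too. It could only mislead you if you were scoring retained protein, though, and yours will be digested before the measurement. It cannot create an apicoplast PCR product.

We'll therefore use our ordinary 100 nM KAE609 for 2 h beside a vehicle control, add validated saponin to 0.05%, and wash twice in PBS. After the usual aldolase blot on a portion, the pellets can go straight into your DNA preparation.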